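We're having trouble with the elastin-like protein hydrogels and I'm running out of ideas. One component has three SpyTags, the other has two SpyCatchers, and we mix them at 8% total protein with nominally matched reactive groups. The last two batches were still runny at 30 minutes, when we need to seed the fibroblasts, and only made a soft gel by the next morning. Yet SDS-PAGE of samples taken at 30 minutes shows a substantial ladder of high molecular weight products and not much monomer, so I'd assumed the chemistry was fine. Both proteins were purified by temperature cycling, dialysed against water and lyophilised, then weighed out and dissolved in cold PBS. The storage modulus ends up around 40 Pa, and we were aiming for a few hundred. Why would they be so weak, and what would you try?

Most likely the reactive groups aren't really matched, leaving you barely past the gel point. An ideal three-plus-two network needs about 71% of its groups reacted to gel, so a strong ladder with little monomer is quite compatible with a liquid. The ladder may also overstate conversion at 30 minutes if the boiled samples were stored, since coupling may continue in sample buffer, so load them straight after heating. Still being soft overnight suggests missing crosslinks as well as slow kinetics.

I'd consider these causes, in order:

- The weights are misleading. Lyophilised powders carry differing amounts of water and salt, so measure the dissolved stocks by A280, diluted in 6 M guanidine.
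- Some SpyCatcher is inactive after water dialysis, drying or heat cycling. Try a portion kept in PBS and concentrated without drying, using salt to keep the cycling temperature low. Check both proteins for truncations too, since chains missing a reactive site make dead ends.
- Dissolution or mixing is incomplete. Dissolve overnight at 4 °C, spin, measure the supernatant, and mix thoroughly while cold. Clouding on warming suggests ELP phase separation, so let the network form below that temperature first.
- Too many chains form loops, which add no stiffness. Going to 10 to 12% protein favours links between chains.

The quickest practical test is a set of 30 µL gels at tag-to-catcher ratios of 0.5, 0.75, 1, 1.5 and 2, all at 8%, checked by inversion at 30 minutes and overnight. An optimum away from 1 points to mismatched active concentrations. Alongside, react each component at about 10 µM with a threefold excess of a small monovalent partner protein over sites. SDS-PAGE should show three additions to one and two to the other, and persistent intermediates reveal missing or inactive sites.

If both are fully active, use the best ratio at 12% and run a rheometer time sweep before committing cells. Should that still fall short, a three- or four-catcher crosslinker gels at lower conversion, while SpyTag003/SpyCatcher003 helps if only speed remains limiting. For encapsulation, suspend the fibroblasts in one component before mixing.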